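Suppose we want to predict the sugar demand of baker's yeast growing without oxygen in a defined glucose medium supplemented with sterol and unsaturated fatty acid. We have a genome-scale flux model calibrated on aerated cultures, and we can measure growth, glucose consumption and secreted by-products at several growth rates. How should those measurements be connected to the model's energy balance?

Glucose uptake, less the carbon entering biomass and by-products, determines the model's ATP production, P. Subtracting explicit costs, B, leaves maintenance:

M = P − B = aμ + b,

where μ is growth rate. Under air, P depends on an assumed respiratory yield, so M absorbs any error in that yield along with any unlisted spending. Neither need persist during fermentation, so closing oxygen does not guarantee that a and b still apply.

In glucose-grown E. coli NCM3722 derivatives, fitted M reaches roughly 70 mmol/gDW/h in fast aerobic growth, against a nearly constant 20 anaerobically. Even for E. coli, findings vary among labs. For yeast, borrow only the procedure, beginning with a check.

For one fast anaerobic culture, close oxygen, allow the supplements, fix growth and measured glycerol and succinate secretion, and minimise glucose uptake. Agreement with measured uptake within error justifies keeping a and b for that condition. If they disagree, repeat the calculation across growth rates and choose a and b independently to minimise the squared uptake errors.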